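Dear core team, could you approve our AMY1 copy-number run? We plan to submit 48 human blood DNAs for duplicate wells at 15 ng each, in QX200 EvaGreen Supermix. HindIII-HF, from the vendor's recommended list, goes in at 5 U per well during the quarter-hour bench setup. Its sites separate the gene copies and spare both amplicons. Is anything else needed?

Thanks for the details. Your plan folds one enzymatic step into the setup for another, with no readout of its own. An enzyme may do very little in borrowed conditions while the final data still look respectable.

For you, that would mean neighbouring AMY1 copies entering droplets together. Donors with many copies would read too low, and real differences could shrink.

Despite the listing, HindIII-HF leaves genomic DNA largely uncut in this mix after 15 minutes at room temperature. We don't know why, but it does cut at 37 °C. Before booking, please try 15 minutes at each temperature, using 5.5 U and about 140 ng of DNA in 22 µL of 1× supermix. Send us a gel that includes undigested DNA and a conventional digest. If the warmed lane matches the conventional one, we'll add that incubation before droplet generation and check the counts against a sample of known copy number.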